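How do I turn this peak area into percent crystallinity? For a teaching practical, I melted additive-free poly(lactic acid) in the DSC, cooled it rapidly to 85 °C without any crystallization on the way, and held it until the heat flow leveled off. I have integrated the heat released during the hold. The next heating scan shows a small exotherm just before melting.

PLA's heat of crystallization depends on its crystal form and temperature, so the divisor must match both. With polyethylene glycol present, α can grow below 100 °C, and a pre-melting exotherm may reflect α′ acquired during reheating. Your polymer is additive-free, however, so the ordinary reading holds: crystals grown at 85 °C are α′.

Use Δhα′ = 20.9 + 0.74T − 0.0011T², with T in °C, which gives about 76 J/g. Divide your area in J/g by 76 and multiply by 100. Have the students quote the calibration, since others give higher crystallinities.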